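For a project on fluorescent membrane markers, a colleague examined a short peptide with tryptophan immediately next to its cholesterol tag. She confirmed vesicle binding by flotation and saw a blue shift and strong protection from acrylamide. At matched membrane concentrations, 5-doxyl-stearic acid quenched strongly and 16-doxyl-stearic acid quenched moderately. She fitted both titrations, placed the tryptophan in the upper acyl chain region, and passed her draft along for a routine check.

Her assignment is sound. This comparison becomes misleading when a lipid-tagged peptide is quenched by 16-doxyl with no response to 5-doxyl. In that case the nominally deep label may be looping up to a water-exposed residue, and no depth should be assigned. Her peptide responds to both, with the shallow probe stronger, as expected for a tryptophan a little way inside the membrane.

The remaining observations agree. Flotation establishes association, while the blue shift and acrylamide protection show reduced contact with water. It is also reasonable for cholesterol to pull an immediately adjacent residue into the bilayer.

She should keep the conventional analysis. For each probe, that means fitting I₀/I = 1 + Ksv[Q], with unquenched over quenched intensity plotted against the probe's membrane concentration, and placing the residue nearer the probe with the larger Ksv. The report should give both slopes with their uncertainties and describe a region, since the labels are mobile. Her figure, with tryptophan just beneath the headgroups, can go forward without further measurements.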